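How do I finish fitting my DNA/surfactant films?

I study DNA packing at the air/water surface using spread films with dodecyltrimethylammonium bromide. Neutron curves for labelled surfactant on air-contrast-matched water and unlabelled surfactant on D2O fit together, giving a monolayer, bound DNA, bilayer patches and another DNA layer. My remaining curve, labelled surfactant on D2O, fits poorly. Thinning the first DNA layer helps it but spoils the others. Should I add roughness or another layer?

First test whether that sample has a different amount of patches. Your joint fit assumes identical structures in all isotopic compositions, but material beneath a polyelectrolyte/surfactant monolayer need not behave that way. Two matching contrasts cannot vouch for a third, even though you have tried each substitution separately. Substantial coverage can become undetectable in some mixtures. Neither the direction nor the size is established for DNA, so check as follows.

Begin by simulating each curve from no patches to more than your present estimate. "No patches" means deleting the bilayer and the lower DNA layer together, while leaving the DNA bound to the monolayer.

Next, work out what is visible. A layer's scattering length density is Σφᵢρᵢ, the volume-weighted sum over its components, with DNA's exchangeable protons accounted for. Deuterated surfactant nearly matches D2O, so your awkward curve senses patches mainly through their DNA. Forcing in too much lower DNA could explain why the fit wants to thin the upper layer.

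Now refit with common chain, headgroup and bound-DNA parameters, keeping chains and headgroups equimolar. Use common thicknesses for the bilayer and lower DNA too, but give each contrast its own volume fractions for those two layers, with a lower bound of zero. Accept this over the fully tied model only if it fits clearly better.

Then total the surfactant using Γ = Σφd/(N_A V), where φ is its fraction in each layer, d the thickness, N_A Avogadro's number and V its molecular volume. Compare that with the air-contrast-matched measurement at Q = 0.01–0.03 Å⁻¹. More than a full monolayer of your surfactant supports patches in that composition alone.

Finally, describe any zero as "no extended structures resolved", since the bilayer itself could be hidden. Fresh films and ellipsometry on every composition can help separate an isotope effect from variable spreading or misassigned DNA.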